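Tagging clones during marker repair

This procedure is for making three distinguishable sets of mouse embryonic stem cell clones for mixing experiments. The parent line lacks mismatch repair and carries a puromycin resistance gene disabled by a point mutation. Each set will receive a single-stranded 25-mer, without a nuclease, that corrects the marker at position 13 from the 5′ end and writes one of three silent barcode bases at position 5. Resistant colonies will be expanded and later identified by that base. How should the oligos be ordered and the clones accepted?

The barcode sits only five bases from the 5′ end, and puromycin does not select for it. The oligo gets cut internally, on the 3′ side of that base, so expect roughly nine in ten resistant colonies from an unprotected oligo to keep the parental base. Those clones would look identical across all three sets.

1. Make the correcting base at position 13 a locked nucleic acid (LNA), and order each barcode oligo with phosphorothioates at linkages 5–6, 6–7 and 7–8. This block can take the barcoded share from about a tenth to about nine tenths.

2. Check the placement on the order form. The block must directly follow the barcode, since moving it to positions 8 through 11 gives only about half.

3. Do not substitute an end cap, which leaves the internal cut unprevented. Terminal phosphorothioates add no retention. A terminal LNA or acridine produces more resistant colonies, but most still have no barcode.

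4. Order a matching oligo without the phosphorothioates for the first run. The size of the benefit could vary with the target gene, so it needs measuring at this marker.

5. Transfect the two versions in parallel, select, and record colonies per cell plated. A higher barcoded share does not necessarily mean more barcoded colonies.

6. Sequence about 20 colonies per version across both positions. A repaired marker beside the parental base at position 5 shows that the barcode was lost. Multiply the barcoded share by the colony yield to find how many cells each set will need.

7. Choose the oligos for production. Keep the plain form if it already carries the barcode in. Adopt the protected form if it clearly raises the barcoded share and supplies enough clones, and admit a clone to a mixing experiment only after reading its barcode.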